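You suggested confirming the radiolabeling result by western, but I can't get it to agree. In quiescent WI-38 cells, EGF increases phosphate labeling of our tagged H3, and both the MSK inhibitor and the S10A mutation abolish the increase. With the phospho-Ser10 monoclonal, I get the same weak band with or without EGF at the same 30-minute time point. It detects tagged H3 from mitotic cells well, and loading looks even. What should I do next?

Try an H3K9me2S10ph antibody alongside your monoclonal. Your inhibitor and mutant controls make the labeling convincing. In quiescent fibroblasts, EGF-induced Ser10 phosphorylation can fall mainly on tails dimethylated at K9, which many phospho-Ser10 antibodies cannot bind. Mitotic cells phosphorylate unmethylated tails too, so that control wouldn't reveal the problem. I should have flagged this when suggesting the western.

Run vehicle, EGF, EGF plus MSK inhibitor, and S10A plus EGF, normalizing each mark to the tag. Existing lysates are worth trying, but make fresh ones with phosphatase inhibitors and 10 mM sodium butyrate.

This pattern may not hold in every system, so check that the dual mark follows your labeling, and dot blot both antibodies against 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Neighboring acetylation can also block binding, so include S10ph/K14ac and K9ac/S10ph. If your monoclonal misses those, also try a phosphoacetyl or acetylation-tolerant antibody.

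The other possibility is sensitivity, since EGF phosphorylates only a small fraction of H3 and your weak band could be background. If it persists with S10A or after lambda phosphatase, it isn't phospho-Ser10. In that case, immunoprecipitate the tagged H3 from more cells before blotting. Include phospho-ERK on the input to confirm that this batch responded.

If neither works, run a Phos-tag gel and blot for the tag. An EGF-induced shift that disappears with S10A would confirm the result without any phospho antibody.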